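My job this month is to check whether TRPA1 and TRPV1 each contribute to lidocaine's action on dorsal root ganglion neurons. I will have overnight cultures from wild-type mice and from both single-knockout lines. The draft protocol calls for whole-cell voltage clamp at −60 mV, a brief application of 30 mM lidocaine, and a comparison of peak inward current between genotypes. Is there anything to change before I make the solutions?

The concentration deserves a moment's thought, since 30 mM lidocaine can hide these knockouts. It does so when the measurement is CGRP release from sciatic nerve: peptide escapes by a route needing neither channel, wild-type release falls, and even double knockouts look normal. For that assay I would use 10 mM. Calcium imaging at 30 mM also picks up a channel-independent signal and misses the loss of TRPV1 alone.

But I am recording membrane current. In cultured sensory neurons, patch clamp detects the loss of either channel at 30 mM. The masking depends on what is measured, and my measurement keeps the distinction I need. I have no reason to import a lower dose from a secretion assay.

So the usual care will do. I'll check the pH after dissolving the drug, keep the application time constant, subtract the holding current and divide each peak by cell capacitance. I'll interleave the genotypes and take cells from several animals per line. I'm making up 30 mM and running the protocol as drafted.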